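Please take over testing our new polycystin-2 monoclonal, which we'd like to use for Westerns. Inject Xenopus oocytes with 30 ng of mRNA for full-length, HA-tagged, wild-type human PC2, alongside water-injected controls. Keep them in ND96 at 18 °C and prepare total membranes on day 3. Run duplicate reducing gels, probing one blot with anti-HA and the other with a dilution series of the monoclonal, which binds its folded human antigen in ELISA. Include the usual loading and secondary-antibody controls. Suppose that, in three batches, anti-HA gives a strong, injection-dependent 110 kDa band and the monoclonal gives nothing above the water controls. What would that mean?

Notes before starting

Before blaming the antibody, I should ask whether there would be enough antigen on the blot. Thirty nanograms of mRNA and three days at 18 °C is a generous expression protocol, plausibly giving nanograms of PC2 per lane, and a useful Western antibody detects that comfortably. Anti-HA may be the more sensitive reagent, but a strong band against nothing across a dilution series is a large gap. The 110 kDa signal also shows that plenty of monomer survives preparation and transfers, despite PC2's tendency to aggregate. Retention in the ER is irrelevant with total membranes.

Could the oocyte be making a version that lacks the epitope? The sequence is human, wild-type and full-length, and the size fits. Frog glycans may differ, but they occupy a handful of sites among nearly a thousand residues. Likewise, a nine-residue tag would only plausibly interfere if the antibody needed that exact free terminus. Nothing I have been told points to either special case.

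Endogenous frog PC2 might cross-react and put a band in the water lanes. To hide the injected protein, though, it would have to rival a heavily overexpressed product, and even equal amounts should roughly double the signal. Masking in three separate batches is not credible.

That leaves what the gel does to the protein. The ELISA shows binding to folded antigen, whereas SDS and reductant unfold PC2 and break the disulfides in its large extracellular domain. A monoclonal has only one epitope, and if that depends on residues brought together by folding, losing it removes the entire signal. This is a common way for a good ELISA antibody to behave.

I will run the experiment as written. Given that outcome, I would report with high confidence that the monoclonal is unsuitable for standard reducing Westerns, most probably because its epitope is conformational. The mechanism would remain an inference, but we would not need to prove it to choose another antibody for blots.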